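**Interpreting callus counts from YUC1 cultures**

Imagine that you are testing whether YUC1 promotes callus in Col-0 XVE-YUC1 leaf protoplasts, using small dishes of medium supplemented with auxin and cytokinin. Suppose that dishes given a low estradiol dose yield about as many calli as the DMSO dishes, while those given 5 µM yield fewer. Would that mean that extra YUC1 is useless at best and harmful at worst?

1. **Compare with identically treated wild type before judging the gene.** This line forms callus more often than wild type without estradiol, so matching its DMSO dishes can mean retaining a gain.
2. **Repeat every dose, including zero, with both genotypes.** Match solvent, density and scoring day so that handling cannot explain a difference.
3. **Subtract wild-type callus frequency at each dose.** A fall within the line may only be the loss of its advantage.
4. **Report a benefit wherever the line exceeds wild type.** Include the uninduced dishes in that judgment.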